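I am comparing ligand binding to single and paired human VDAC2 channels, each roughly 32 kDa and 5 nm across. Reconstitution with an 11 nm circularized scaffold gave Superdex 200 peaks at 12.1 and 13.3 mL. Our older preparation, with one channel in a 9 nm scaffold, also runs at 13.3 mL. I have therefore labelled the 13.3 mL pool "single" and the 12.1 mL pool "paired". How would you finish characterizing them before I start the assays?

Your labels may be backwards. Within a belt of fixed length, a second channel takes the place of lipid, and the compact result can run alongside a single-channel disc made with a shorter scaffold. The match at 13.3 mL therefore cannot establish copy number.

Start with the geometry. Your bilayer is about 9 nm wide and two channels need 10 nm, so a pair should pull the disc oval. The lipid count is twice the unoccupied area divided by 0.6 nm². With 64 nm² inside the belt and 20 nm² per channel, expect roughly 145 lipids around one copy and 80 or fewer around two. That loss, about 45 kDa, outweighs the added protein.

Provisionally call 13.3 mL paired and 12.1 mL single. The lipid explanation is an inference from narrow evidence, so keep the pools apart and count channels in cryo-EM class averages of each. Cross-check by calibrated densitometry, taking copies as twice the channel-to-scaffold molar ratio.

Image the older preparation too. It may have shrunk below 9 nm, lost its lipid and distorted the channel.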